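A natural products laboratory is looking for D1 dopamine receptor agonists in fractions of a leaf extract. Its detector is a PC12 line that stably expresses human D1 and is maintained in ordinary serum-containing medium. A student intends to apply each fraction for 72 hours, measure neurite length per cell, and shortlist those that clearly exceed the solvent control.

**Why might active fractions be missed?**

The detector cells make dopamine and apparently respond to it through the added receptor. Stable selection does not remove this behavior. Solvent wells therefore grow substantial neurites, and a real agonist may add little more.

**How should the screen be run?**

Expand and seed the cells in 10 µM haloperidol to block D1, ideally using a culture protected since transduction. Wash the blocker out thoroughly the following day. Then deplete the cells' dopamine with 10 µM reserpine, present in both fraction and solvent wells for all 72 hours. Score each fraction as its length per cell minus that of the reserpine-treated solvent wells.

**What would show that the screen is ready?**

These conditions derive from just one line and need checking locally. Untreated D1 cells should outgrow parental cells, and either reserpine or the D1 antagonist SCH-23390, each at 10 µM, should suppress the excess. Adding 10 µM SKF81297 under reserpine should bring neurites back, showing that the quiet cells can still report a hit.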